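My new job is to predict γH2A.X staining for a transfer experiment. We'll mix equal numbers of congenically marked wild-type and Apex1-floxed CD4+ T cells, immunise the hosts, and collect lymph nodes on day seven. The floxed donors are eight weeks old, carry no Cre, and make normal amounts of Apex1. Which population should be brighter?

Apex1 gives me pause, since the readout depends on cellular work that a manipulation might interrupt. Toxic drug doses can leave damaged malaria parasites countable, possibly because sick liver cells stop clearing them. Similarly, deleting Apex1 can dim the strong γH2A.X of dividing T cells while abasic sites and apoptosis increase, perhaps because cutting and replication decline. Findings vary between labs, so a real knockout would need checking with a lesion assay.

All that requires the enzyme to be missing, though. Without Cre, the floxed gene stays put, and both populations have their Apex1. I'll predict similar staining, strong in whichever cells are dividing, with a within-host ratio near one, and run the ordinary panel.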